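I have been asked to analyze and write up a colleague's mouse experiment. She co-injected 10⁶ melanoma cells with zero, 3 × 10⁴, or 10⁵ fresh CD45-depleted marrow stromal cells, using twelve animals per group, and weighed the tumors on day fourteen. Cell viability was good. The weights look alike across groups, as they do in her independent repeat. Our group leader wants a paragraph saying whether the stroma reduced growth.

The usual reading is that similar weights mean no suppression, and its flaw is that a heavy stromal dose can mask real activity. That matters when stroma equals or exceeds the tumor cells, because an effect evident at one per ten can shrink at parity and disappear at double. In that case I would ask for a lower dose before drawing conclusions.

Here, 10⁵ divided by 10⁶ is 0.1, and her other arm is 0.03. She is already at and below the ratio I would have dropped to. Excess stroma is not the issue, and the ordinary analysis applies.

I'll plot every tumor weight, compare each dose with its controls while accounting for the two experimental runs, and give the differences with confidence intervals. Those will show how large a reduction we could have missed. If the numbers bear out my first look, I'll write that these cells produced no detectable suppression at ratios of 0.03 and 0.1 in this model.

Labs get mixed results with marrow stroma, so a negative is believable. I'll check that each run supports it separately, then send the paragraph.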